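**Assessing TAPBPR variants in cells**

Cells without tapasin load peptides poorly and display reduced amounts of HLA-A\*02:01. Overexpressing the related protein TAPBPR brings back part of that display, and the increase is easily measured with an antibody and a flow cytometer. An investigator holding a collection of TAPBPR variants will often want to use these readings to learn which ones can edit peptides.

Most investigators begin with full-length constructs and include TN6, a mutant defective in binding folded MHC-I, as the negative control. However, TN6 also rescues well in this arrangement. The likely reason is that native TAPBPR resides largely in the ER and Golgi, where it recognizes incompletely folded molecules more permissively.

Let the question determine the membrane anchor. To study intracellular chaperoning, retain the native transmembrane domain and tail, take empty vector as the baseline, and consider a core-disrupting mutant as the inactive control. To approximate editing, join the luminal domain to the HLA-G transmembrane domain. This chimera reaches the plasma membrane, and the TN6 substitutions abolish its rescue.

Validate both designs by dividing the TN6 fluorescence gain over vector by the corresponding wild-type gain. The ratio should be high with the native anchor and close to zero with the chimera. Persistent rescue by chimeric TN6 rules out an editing interpretation.

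Evidence for this contrast is confined to overexpression in one line with HLA-A\*02:01. Repeat the controls for other allotypes, since even the wild-type chimera does not rescue HLA-A\*01:01.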